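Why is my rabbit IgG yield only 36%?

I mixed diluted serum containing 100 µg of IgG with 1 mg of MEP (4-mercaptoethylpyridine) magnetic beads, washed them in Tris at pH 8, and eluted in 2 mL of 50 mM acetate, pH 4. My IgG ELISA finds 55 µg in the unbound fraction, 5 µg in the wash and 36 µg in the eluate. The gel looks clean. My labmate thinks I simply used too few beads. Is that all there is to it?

Your labmate's reading fits the numbers. The eluent becomes a suspect when MEP beads are eluted as a thick slurry, around 20 mg/mL or more. Weak acetate can then leave most of the antibody behind, and moving to about 0.5 M can help more than dropping the pH.

You eluted 1 mg in 2 mL, however, which is only 0.5 mg/mL. Your balance confirms that elution went well. The beads held 100 − 55 − 5 = 40 µg, and you recovered 36 µg of that, or 90%. Stronger acetate could win you 4 µg at most and would probably bring albumin with it. Your big loss is the IgG that never bound.

Try about three times as many beads for the same amount of serum, and stay with 50 mM acetate at pH 4. Triple the elution volume too, so the suspension remains just as thin, and neutralize the eluate promptly. Experience with MEP elution differs between labs, so assay all the fractions again on the larger prep.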